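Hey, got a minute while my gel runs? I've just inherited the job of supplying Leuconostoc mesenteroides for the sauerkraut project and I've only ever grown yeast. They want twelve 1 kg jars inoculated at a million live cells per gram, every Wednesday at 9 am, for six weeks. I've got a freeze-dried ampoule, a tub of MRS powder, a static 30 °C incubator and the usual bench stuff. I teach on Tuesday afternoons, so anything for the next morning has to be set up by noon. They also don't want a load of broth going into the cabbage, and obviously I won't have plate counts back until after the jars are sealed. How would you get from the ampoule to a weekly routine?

I'd freeze single-use stocks, grow a fresh culture each week, and dose washed cells by OD, calibrated beforehand against plate counts. Each jar needs 10⁹ cells, roughly 1 mL of grown culture, so 50 mL is plenty.

Allow two weeks to prepare. Rehydrate the ampoule in MRS, streak on MRS with 1.5% agar, and incubate for two to three days at 30 °C. Grow up one colony and freeze ten aliquots in 20% glycerol at −80 °C. Then rehearse this routine, ideally twice, to get live cells per OD unit:

- On Tuesday at 11:30, add 50 µL of thawed stock to 50 mL of MRS. Incubate at 30 °C without shaking, with the cap loose because it makes gas.
- On Wednesday at 8, spin at 4,000 g for ten minutes, wash once in sterile 0.85% saline, and resuspend.
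- Adjust by OD to 2 × 10⁸ live cells per mL and mix 5 mL through each jar.
- Plate the leftover suspension to record the actual dose and correct next week's.

Leuconostoc loses viability sitting in its own acid while the OD stays high, so keep the timing fixed. If rehearsal counts are poor despite good turbidity, use tenfold less inoculum. If the culture is still thin, use more.

If cloudy cultures keep giving poor counts, a higher starting pH may help by offsetting some acid, provided your strain tolerates it. Compare ordinary MRS with portions adjusted to pH 7.5 and 8.5 with sterile NaOH after autoclaving, and keep whichever gives the most live cells at harvest.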